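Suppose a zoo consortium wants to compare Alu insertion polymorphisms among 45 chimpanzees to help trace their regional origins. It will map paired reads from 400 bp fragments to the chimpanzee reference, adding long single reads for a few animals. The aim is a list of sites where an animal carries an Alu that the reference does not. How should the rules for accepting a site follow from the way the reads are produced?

A fragment spanning the edge of a new Alu yields one read in the flank and a mate that matches Alu. A long read crossing that edge instead splits into flank and Alu, showing the junction directly.

A real insertion has two edges, and a pair is only indirect evidence of either. Therefore require at least two fragments, pooled across animals, at each of the 5′ and 3′ breakpoints. One long split read across either breakpoint is enough.

A reference Alu also produces flank reads with Alu mates, out to about one fragment length. In human data, such flanking pairs mimic insertions, as seen by inspecting alignments rather than tallying errors. Unusually long or short fragments may be responsible. The reach of a fragment sets the mask, so exclude read-pair calls within 400 bp of reference Alus. Long split reads do not depend on fragment length, so leave them unmasked. Merge calls within 100 bp, preferring split-read coordinates.

Next consider what that mask omits. Alu descends from 7SL RNA, but RepeatMasker lists 7SL separately as srpRNA. Human candidates near 7SL annotations are often false, according to PCR of gene-interrupting calls that lacked a matched comparison. The reads may match the Alu consensus, or they may be mismapped or chimeric reads typical of multicopy loci. Excluding all candidates within 200 bp of 7SL removes these calls in either case. Because the class is small, a clean random PCR sample says little about it, so test gene-interrupting candidates separately as well.

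These rules come from human data and are untested in chimpanzees, but assume that they apply. To set the widths, plot unmasked candidate density against distance to 7SL and to Alu for each evidence type, and PCR a few calls from any excess. Expect excesses near 7SL and, for pairs, beside Alus. Start with 200 bp and 400 bp, and extend each mask over any excess whose calls prove false.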